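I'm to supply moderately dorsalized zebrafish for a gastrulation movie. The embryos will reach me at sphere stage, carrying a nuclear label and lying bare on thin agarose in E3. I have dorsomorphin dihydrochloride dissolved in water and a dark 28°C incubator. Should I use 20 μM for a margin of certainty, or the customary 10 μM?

I'll be dosing from outside, so I should ask what lies in the way. A covering can keep a reagent from its target and shrink the response. RNA probes label the interior of whole flatworms poorly until a clearing treatment, which possibly loosens the tissue.

With this salt, the concern would be the chorion, which reportedly weakens dorsalization considerably, probably by limiting entry. But it has to be present to do that, and these embryos arrive without it. They match the conditions in which 10 μM works, and doubling the dose would raise the risk of off-target effects.

I'll use 10 μM on arrival: 5 μL of 10 mM stock in 5 mL of E3 for about thirty embryos, with water for the controls.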